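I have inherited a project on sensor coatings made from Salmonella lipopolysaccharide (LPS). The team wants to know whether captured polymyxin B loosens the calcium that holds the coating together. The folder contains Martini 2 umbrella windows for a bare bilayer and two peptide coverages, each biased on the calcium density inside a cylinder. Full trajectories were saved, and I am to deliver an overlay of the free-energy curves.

An overlay assumes that equal calcium density means the same physical state. I can't assume that, because Martini 2 headgroups and their water can freeze as calcium leaves, and polymyxin can make them freeze sooner. A peptide that loosens calcium might then seem to secure it, with convergence looking fine.

I'll take an equally long final stretch of every window and make separate time-averaged lateral maps of calcium, LPS core and headgroup water. Moving beads smear out, while frozen ones leave dots. Water matters most, since LPS is sluggish anyway.

On those frames I'll also compute each lipid A phosphate's fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩, and plot the mean against calcium density, using an unbiased bare bilayer as my reference. Wherever RMSF drops and dots appear, I'll shade the curve as frozen.

I'll compare coverages only where all three stay mobile. If there is no such range, or steepening follows freezing, I'll say the effects are inseparable. That restriction is an unvalidated precaution, so I also want atomistic runs with and without peptide to check the direction.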